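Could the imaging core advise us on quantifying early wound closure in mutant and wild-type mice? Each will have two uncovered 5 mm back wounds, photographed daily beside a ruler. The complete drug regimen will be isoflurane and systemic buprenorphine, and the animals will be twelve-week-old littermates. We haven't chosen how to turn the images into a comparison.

Since your controls are medicated too, we first considered whether the baseline could be shifted towards the mutant outcome, which would understate any difference. That happens in yeast, where high doses of the control compound D-serine extend survival and make L-serine's benefit look smaller.

In wound work, bupivacaine at the site can slow closure for days and hide a genotype effect, though results are mixed and labs using it should check against saline. That concern requires a local anaesthetic, and your regimen contains none.

The ordinary two-group comparison is therefore appropriate. Trace coded images, divide each area by its day 0 value, and average the two wounds for each mouse. Sum the means of successive daily values to obtain the area under the curve for days 0–5. Report the genotype difference with its confidence interval, using the mouse as the unit.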